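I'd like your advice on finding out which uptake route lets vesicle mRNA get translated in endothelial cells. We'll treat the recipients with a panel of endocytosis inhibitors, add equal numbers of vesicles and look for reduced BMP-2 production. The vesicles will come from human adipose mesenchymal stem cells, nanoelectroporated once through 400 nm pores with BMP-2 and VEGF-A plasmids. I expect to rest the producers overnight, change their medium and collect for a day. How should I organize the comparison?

Keep the overnight medium, because it holds the vesicles you need. In these producers, vesicle mRNA reaches its maximum about 8 h after poration and then falls away quickly. Your schedule would discard that material and collect poorly loaded particles. With little BMP-2 made in the uninhibited wells, you would struggle to see any inhibitor's effect.

Routine checks wouldn't warn you. The producers retain high mRNA levels for over a day, and particle release, which is greatest near 12 h, surges with or without plasmid.

Move the cells into α-MEM with 2% exosome-depleted FBS as soon as they are pulsed, hold them at 37 °C and harvest at 16 h. Spin the medium for 30 min at 2000×g, then purify at 4 °C by tangential flow filtration and size exclusion. Vesicles collected this way produce protein in recipient cells.

Give each inhibitor a vehicle control, a viability measurement and wells without vesicles, and express background-subtracted BMP-2 relative to vehicle. Make enough of the 0 to 16 h harvest to dose the entire panel from one pooled stock.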